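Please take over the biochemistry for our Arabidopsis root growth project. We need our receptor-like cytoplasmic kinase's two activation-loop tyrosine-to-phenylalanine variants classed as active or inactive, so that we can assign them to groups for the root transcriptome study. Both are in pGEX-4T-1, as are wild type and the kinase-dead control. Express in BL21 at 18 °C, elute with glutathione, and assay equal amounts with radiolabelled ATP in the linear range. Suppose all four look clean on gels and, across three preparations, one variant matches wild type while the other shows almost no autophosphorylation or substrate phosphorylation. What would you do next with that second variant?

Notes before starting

Three preparations agree, the inputs are equal and the assay is linear, so a bad batch is an unlikely explanation. Wild type and the other variant show that the reagents work, while the kinase-dead control defines the background. I believe that this protein is nearly silent as prepared. The question is how far that describes the kinase in a root.

Could phenylalanine really do this? Certainly, since losing the hydroxyl could remove a phosphorylation site or a hydrogen bond that positions the activation segment. I don't need to distinguish those to assign a group, and glutamate mimics phosphotyrosine too poorly to help. A simple change in substrate preference also fits badly, because autophosphorylation has disappeared too.

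In the plant, an upstream receptor kinase might phosphorylate the loop and rescue a variant that cannot activate itself in bacteria. No such partner has been specified, though, and finding one would be a separate project. My classification will concern intrinsic activity.

What still bothers me is that glutathione elution leaves all four proteins fused to GST. That adds a 26 kDa dimerising partner, holding two kinases together while their activation loops are being phosphorylated. Wild type evidently tolerates the arrangement, but a variant with a loosened loop might be trapped in an unproductive contact or fold poorly in that setting. Soluble GST can carry such a protein through purification, and a clean denaturing gel wouldn't reveal it. All three preparations share this risk, and a wrong label would carry through the entire transcriptome comparison. The vector already provides a thrombin site, so testing it costs about a day.

Before assigning the second variant, I'll cleave off GST and repeat the assay beside identically treated wild type and kinase-dead protein, matching the amounts of intact kinase. If it stays near background, it goes into the inactive group, and if substantial activity returns, it counts as active. Continued inactivity seems more likely, but not enough to skip the digest.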